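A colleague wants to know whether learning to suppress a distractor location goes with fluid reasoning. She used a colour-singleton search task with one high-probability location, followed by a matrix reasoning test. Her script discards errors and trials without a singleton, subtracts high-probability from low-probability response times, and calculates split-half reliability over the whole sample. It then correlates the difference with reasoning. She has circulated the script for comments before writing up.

Restore the trials without a singleton. They are needed to measure capture, and people with greater capture tend to have larger suppression scores. Expect a correlation of roughly one half between the two, though this needs checking in each task. Any link between distractibility and reasoning could therefore pass for a link with learning.

The script should divide the low-probability trials into two sets. One gives suppression, S = low − high, and the other gives capture, C = low − absent. With reasoning as Y, it should output rSY and the adjusted value, (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)], each with an interval. Ideally, calculate this per posterior draw in a hierarchical model of the three conditions and Y, because error in C makes simple adjustment incomplete.

The whole-sample reliability also needs another look, as it may depend on very few participants. Plot odd-trial against even-trial S, fit the minimum covariance determinant, and flag squared distances beyond a prespecified 13.8. Present reliability and both correlations with and without those cases.

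She should write about learning specifically only if the association withstands capture adjustment and outlier removal.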